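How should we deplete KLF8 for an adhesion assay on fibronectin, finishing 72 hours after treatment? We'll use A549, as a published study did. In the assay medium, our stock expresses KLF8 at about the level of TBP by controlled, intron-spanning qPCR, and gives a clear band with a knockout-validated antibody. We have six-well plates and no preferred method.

You might fear that transient silencing will wear off, but 72 hours is within its usual span. Reusing a published model is risky when the cells lack the target, since only side effects are then left to observe. Untreated A549 generally has almost no KLF8 mRNA, which is why one chooses lines from unrelated RNA-seq controls and demands expression before starting.

Your cells already meet that demand. Convincing RNA and protein in your own stock, under assay conditions, override the public data. Go ahead with ordinary siRNA transfection, using two independent siRNAs at about 10 nM and a non-targeting control. As in any knockdown, confirm protein loss at the assay time and rescue the phenotype with an siRNA-resistant construct.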